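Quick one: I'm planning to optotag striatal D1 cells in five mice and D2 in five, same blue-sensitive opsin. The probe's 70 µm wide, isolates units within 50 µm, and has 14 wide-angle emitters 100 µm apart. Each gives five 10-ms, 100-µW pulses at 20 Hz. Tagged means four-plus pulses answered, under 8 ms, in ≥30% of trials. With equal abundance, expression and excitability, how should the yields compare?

The yields should be about equal, allowing for counting noise and variation between mice. D1 and D2 cells are intermingled and similar in size, so you'll sample and illuminate them alike. Could cells between emitters be missed? A unit midway is only about 70 µm from an emitter, and 100 µW spread widely over that distance gives very roughly a few mW/mm², around what common blue-sensitive opsins need. Any dimmer patches would cost both groups the same fraction of cells, leaving the ratio unchanged. With matched abundance, expression and excitability, your reliability and latency criteria should also pass both types equally often, so expect close to 1:1 per insertion.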